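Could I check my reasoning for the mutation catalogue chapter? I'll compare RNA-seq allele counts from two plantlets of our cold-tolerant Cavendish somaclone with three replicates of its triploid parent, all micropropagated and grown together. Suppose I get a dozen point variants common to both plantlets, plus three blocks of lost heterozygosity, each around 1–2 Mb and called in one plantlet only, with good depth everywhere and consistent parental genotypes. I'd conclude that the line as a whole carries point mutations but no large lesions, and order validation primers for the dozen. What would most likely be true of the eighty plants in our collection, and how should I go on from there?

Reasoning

The dozen shared variants are reasonable candidates for mutations inherited from the somaclone's founder. What I need to explain is the three blocks, because requiring agreement between plantlets assumes that the line is genetically uniform.

Could they be noise? Good depth and consistent parental genotypes argue against that. Allele-specific expression can mimic lost heterozygosity in RNA, but it is unlikely to remove alleles across many neighboring genes over a megabase in plants grown together. Regional silencing remains possible, though deletion or mitotic recombination seems more plausible.

Why would a real lesion appear in only one plantlet? Banana shoots multiply from multicellular meristems, so mutant and normal lineages can coexist and sort unevenly through subculture. A block could be old and still segregating, or have arisen recently in one branch. The other plantlet might even carry it in some cells, with the remaining cells supplying enough of the missing allele to be called heterozygous. Triploidy hides more, since losing one of two identical copies leaves a site heterozygous. Finding three blocks in just two plants hardly suggests that such changes are rare.

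I think it likely that the eighty plants are a mixture, with some carrying these or other large lesions and some being chimeric themselves. Two plantlets can't give me frequencies, establish that the dozen variants are universal, or identify the cause of cold tolerance.

I'd write that the sampled plantlets share candidate point mutations and differ in candidate large lesions, and drop the claim that the line has none. Along with the dozen primers, I'd order quantitative allele dosage assays for several sites per block and test genomic DNA from both plantlets and the parent. Then I'd genotype all eighty individually for whatever is confirmed, treating intermediate dosages as possible chimerism, and report the catalogue plant by plant.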